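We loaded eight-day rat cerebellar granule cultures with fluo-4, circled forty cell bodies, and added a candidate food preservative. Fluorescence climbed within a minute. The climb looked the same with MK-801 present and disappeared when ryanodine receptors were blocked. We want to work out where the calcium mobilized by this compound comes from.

Each circle reports local calcium. Somata are rich in stores, while NMDA receptors concentrate on dendrites. Substantial entry could therefore occur outside your circles and leave both blocker results exactly as observed.

It follows that you must also calculate background-subtracted (F − F₀)/F₀, with F₀ as baseline, for neurites and all cellular area. Use several concentrations, since somata may reveal influx only at higher ones. Because the dendritic explanation is inferred, check negatives with ten-minute ⁴⁵Ca uptake. If MK-801 reduces evoked uptake after subtracting matched vehicle and blocker-only controls, NMDA receptors contribute.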